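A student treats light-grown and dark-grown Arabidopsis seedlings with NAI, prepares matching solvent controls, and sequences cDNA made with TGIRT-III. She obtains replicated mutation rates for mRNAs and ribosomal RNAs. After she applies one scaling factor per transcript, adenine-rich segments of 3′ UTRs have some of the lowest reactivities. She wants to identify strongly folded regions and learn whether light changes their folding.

**Question 1. Do the low values establish that these segments are paired?**

They do not. Adenine is among the strongest responders in many SHAPE protocols, yet it can have the smallest mutation increase when NAI is combined with TGIRT-III. A single scaling factor preserves that deficit, so open adenine-rich RNA can appear folded. The enzyme may record adenine adducts inefficiently, or fewer adducts may form. Because support comes from one protocol, she should treat weak adenine as an expectation to verify.

**Question 2. How can she tell weak detection from real structure?**

She should return to the unnormalized data and require at least 1,000 reads per position in both the treated sample and its control. Each position's increase is its treated mutation rate minus its control rate. For every base, in light and in darkness, she should plot the cumulative distributions of treated and control rates. She should then calculate (mean increase at adenine) / (mean increase at the other bases) and check its consistency across replicates.

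The most telling check uses ribosomal nucleotides known to be accessible and unpaired. If adenine falls behind the other bases there, pairing is an unlikely explanation.

**Question 3. How should she proceed if adenine proves weak?**

She should ask whether it still separates paired from unpaired ribosomal positions. If so, she can try base-specific normalization. If not, she should withhold adenine folding constraints, because multiplying an uninformative signal adds no information. Neither remedy is validated, and she should retain one only if it improves the match to the established ribosomal structure.

Her conclusions should concern regions. She can compare 50-nucleotide windows to locate structure. To assess the effect of light, she can calculate log2(light reactivity / dark reactivity) at matched positions with positive values and smooth over 10 nucleotides. Since a window's average still depends on its composition, she must repeat comparisons between regions with adenines removed before calling those UTR segments strongly folded.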